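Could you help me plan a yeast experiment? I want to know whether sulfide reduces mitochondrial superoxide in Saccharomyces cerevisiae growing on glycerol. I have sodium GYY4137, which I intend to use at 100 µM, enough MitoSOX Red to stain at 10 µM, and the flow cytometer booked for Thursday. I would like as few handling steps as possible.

Most people would add both reagents to one tube. However, GYY4137 can quench MitoSOX, making lost probe look like lower superoxide. The evidence is slim and comes from worm agar, so check your medium without cells first. Supply superoxide with xanthine and xanthine oxidase, then calculate (dye with donor − donor alone) / (dye with vehicle − vehicle alone). A ratio consistently under one means they cannot be used together. For Thursday, pilot treating the yeast, washing three times, and then staining every sample briefly in the same donor-free medium.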